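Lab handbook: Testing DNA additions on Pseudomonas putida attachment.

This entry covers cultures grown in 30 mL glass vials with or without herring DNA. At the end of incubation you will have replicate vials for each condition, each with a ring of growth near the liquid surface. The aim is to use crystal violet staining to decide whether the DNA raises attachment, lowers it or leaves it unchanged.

Elute every vial twice. Ethanol can leave behind a share of the dye that depends on the treatment, so precise, matching readings may hide a real difference.

1. Include uninoculated vials with and without DNA. These blanks measure staining that occurs without cells.
2. Wash three times with water, stain for two minutes with 0.05% crystal violet, and wash three more times to remove unbound dye.
3. Add 5 mL of ethanol, making sure it reaches the entire ring. Shake gently for one hour and read at 570 nm.
4. Drain and keep the vials. View them against white paper and note any difference in color, since this is dye your reading missed.
5. Add 5 mL of 10% (v/v) acetic acid to every vial, wait one hour and read at 570 nm against the acid. This is the essential step. Include controls and colorless vials, because the comparison needs the leftover dye from each group.
6. If color persists, repeat the acid elution for all groups until readings approach the blank.
7. Prepare standards in both solvents, because absorbance depends on the solvent. For each fraction, dye mass = blank-corrected absorbance × dilution factor × volume / standard-curve slope.
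8. Sum the masses and divide the ethanol mass by the total to estimate recovery. Ethanol alone is adequate if recovery is nearly complete or equal across groups.
9. Compare and report both fractions and the totals. A ratio of acid fractions describes only leftover dye. Call staining unchanged only if the confidence interval for the difference in totals excludes meaningful effects.
10. Confirm claims about cell numbers independently, because DNA and other matrix material also stain.

Longer ethanol soaks and acid alone are untested shortcuts here. Before adopting either, check with a further acid elution what it leaves behind.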